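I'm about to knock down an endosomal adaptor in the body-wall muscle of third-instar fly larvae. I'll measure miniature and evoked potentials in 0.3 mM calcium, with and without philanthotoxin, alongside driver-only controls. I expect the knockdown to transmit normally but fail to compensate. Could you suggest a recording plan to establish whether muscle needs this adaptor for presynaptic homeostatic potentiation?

Build the experiment around two calcium concentrations, 0.3 and 1.5 mM. Muscle knockdowns of Rab11 or Vps34 fail at the lower one and recover at the higher one, and normal baseline transmission does not rule this out. Calcium is the likely reason, because Pi3K68D mutants recover with the method unchanged, although for the knockdowns an accompanying switch to voltage clamp could contribute. Your adaptor needs its own test, with only calcium changing.

Use two-electrode voltage clamp from the first day, in HL3 with 10 mM magnesium. At each concentration, record knockdown and driver-only larvae, either untreated or after 10 minutes in 15 μM philanthotoxin.

For every muscle, divide mean evoked amplitude by mean miniature amplitude. Compare this quantal content with that of untreated muscles of the same genotype in the same saline. Half-sized miniatures call for twice the quanta. Check untreated release again at 1.5 mM, where a deficit can emerge.

Report both concentrations, describe recovery as calcium-sensitive potentiation, and call the adaptor required only if both blocks hold while the driver controls compensate.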